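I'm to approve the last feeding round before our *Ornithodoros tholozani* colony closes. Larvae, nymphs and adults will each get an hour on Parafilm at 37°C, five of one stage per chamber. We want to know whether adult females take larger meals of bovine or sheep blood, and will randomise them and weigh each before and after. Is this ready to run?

Unequal starting size is the obvious worry, but randomising and weighing each female twice covers it.

What catches my eye is one feeder serving animals of very different sizes. A film that large individuals pierce easily can keep tiny ones from their food. Larvae of this species do feed poorly through membranes, probably for that reason, which is why they're immersed overnight in blood at 35°C when nymphs are wanted.

So our larvae may well stay empty. Could that change the answer? They would have to enter the measurements, or grow into the females being measured. But our females are already adult and have their own chambers, and nothing depends on another generation. Even if no larva feeds, the comparison is the same.

I'll approve the round as written, with every stage on membranes.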